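If a spot glows in two successive pictures, did one molecule stay there throughout? PP7 coat protein binds an RNA hairpin tightly in a tube, but in cells, for unknown reasons, it leaves within seconds and others replace it. Take pictures fifteen seconds apart, join the sightings, and you turn several visits into one long stay. Sparse observation merges events that happened in turn. Now take that thought into the glasshouse.

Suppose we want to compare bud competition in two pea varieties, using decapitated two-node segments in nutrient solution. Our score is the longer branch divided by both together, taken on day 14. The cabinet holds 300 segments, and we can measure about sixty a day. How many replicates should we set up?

Our fortnight is the gap between pictures, and our buds are the visitors, although no mechanism is shared. In some Arabidopsis lines, one branch dominates, stops, and is overtaken or matched by the other. Should pea do likewise, we would score near 0.5 and wrongly infer little competition, however many replicates we had.

A low final score shows weak competition only when the branches grew side by side, so let repeated measurement set your numbers. Buds are slow enough that daily readings should do. Start thirty segments per variety, and trace top against bottom length for each. Look for diagonal paths, meaning simultaneous growth, and paths that hug an axis and then swing inward, meaning succession. Count both before you trust day 14.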